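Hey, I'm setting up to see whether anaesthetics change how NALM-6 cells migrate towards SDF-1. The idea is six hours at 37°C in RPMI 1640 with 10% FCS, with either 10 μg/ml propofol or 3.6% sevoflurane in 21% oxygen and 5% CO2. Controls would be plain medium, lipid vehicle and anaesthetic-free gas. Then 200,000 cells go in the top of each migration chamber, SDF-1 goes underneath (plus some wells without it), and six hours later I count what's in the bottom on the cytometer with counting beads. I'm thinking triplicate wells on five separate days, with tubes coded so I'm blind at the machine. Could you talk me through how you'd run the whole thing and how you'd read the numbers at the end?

Let's start with the doses. Propofol at 10 μg/ml is about 56 μM, with more unbound in 10% serum than in blood, while 3.6% sevoflurane is roughly 1.8 MAC. Could we mistake death for reduced migration? A 30% drop would need about 30% of the cells to be dead or dying. Six hours at these doses is unlikely to do that, and loading equal viable numbers removes most of any smaller effect.

Now we compare clocks. Sevoflurane escapes shallow medium over minutes to tens of minutes, so we are testing effects that outlast pretreatment, which is a fair question. The SDF-1 gradient fades over hours, but similarly in every group. With a doubling time of roughly a day and a half, growth adds only about 12% during migration. Neither should overturn the comparison.

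We can therefore run it as planned. We expose cells in shallow layers, with humidified gas and the sevoflurane concentration checked at the outlet, and match the lipid dilution to the propofol. We then wash all groups alike, check viability and load 200,000 live cells in 100 μl onto 5 μm inserts. Underneath goes 600 μl of the same medium, with or without roughly 100 ng/ml SDF-1. We also put the same input directly into wells without inserts, giving each treatment its own reference for survival and growth. After six hours, we resuspend the lower wells thoroughly, add beads and a viability dye, and count.

Cells recovered equal live-cell events divided by bead events, multiplied by beads added. We express that as a percentage of the matching input well, subtract migration without SDF-1, and average the triplicates. Across the five paired days, we compare propofol with lipid and sevoflurane with control gas, while lipid against medium shows any vehicle effect. A lower SDF-1 response with unchanged viability means reduced migration after exposure, and a parallel fall without SDF-1 suggests a general motility effect.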